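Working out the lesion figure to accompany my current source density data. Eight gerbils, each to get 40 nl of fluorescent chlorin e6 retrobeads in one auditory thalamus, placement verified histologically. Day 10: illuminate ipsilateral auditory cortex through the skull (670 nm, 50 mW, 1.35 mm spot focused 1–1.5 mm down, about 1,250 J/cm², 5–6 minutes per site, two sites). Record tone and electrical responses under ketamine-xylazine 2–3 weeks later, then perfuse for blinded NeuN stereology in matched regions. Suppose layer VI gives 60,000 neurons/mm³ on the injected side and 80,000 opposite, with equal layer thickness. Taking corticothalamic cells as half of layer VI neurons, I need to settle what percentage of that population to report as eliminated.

I start with a deficit of 20,000 neurons/mm³, or 25% of layer VI. Equal thickness makes density a reasonable proxy for number, so the question is whether I can assign that deficit to corticothalamic cells.

Could the light itself kill unlabelled neurons? Spreading 50 mW over a 1.35 mm spot gives about 3.5 W/cm², but tissue absorbs weakly at 670 nm, and conduction and blood flow remove heat throughout the exposure. I would roughly expect warming of a degree or a few, short of what kills neurons in six minutes. Heating sufficient to destroy a meaningful share of layer VI should also injure the more brightly lit upper layers, which would show in the same NeuN sections. I think that is unlikely, and transient warming would not affect recordings weeks later.

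Next I consider what else the beads might do. They stay within the neurons that transport them, and singlet oxygen acts over distances much smaller than a cell body, so extensive bystander killing is unlikely. The thalamic deposit lies much deeper and receives far less light. The projection is also overwhelmingly ipsilateral and the opposite cortex is not illuminated, so it remains a fair reference.

Finally, injured neurons can temporarily lose NeuN staining, and electrodes cause local damage. Two to three weeks allows ample time for apoptosis and clearance, though, and narrow tracks that can be avoided during counting would not explain a quarter of the layer going missing.

I would therefore report that approximately 50% of layer VI corticothalamic neurons were eliminated in the sampled region, since 20,000 were lost from an assumed 40,000 per mm³. The figure should show the measured 25% reduction in NeuN-positive density, with the legend explaining that 50% assumes selective loss from a population making up half the layer.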